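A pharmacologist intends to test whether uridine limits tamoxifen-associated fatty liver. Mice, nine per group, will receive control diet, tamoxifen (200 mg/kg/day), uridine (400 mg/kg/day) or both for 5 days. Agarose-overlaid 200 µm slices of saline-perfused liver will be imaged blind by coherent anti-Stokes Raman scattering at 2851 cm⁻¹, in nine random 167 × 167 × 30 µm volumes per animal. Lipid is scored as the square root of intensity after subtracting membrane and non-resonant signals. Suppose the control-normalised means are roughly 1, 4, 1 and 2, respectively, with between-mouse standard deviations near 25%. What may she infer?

Let's put the effect beside the noise. Tamoxifen gives 4 with a standard deviation near 1, and the combination gives 2 with one near 0.5. With nine mice each, the difference of 2 has a standard error of about 0.37, so we have a gap of more than five standard errors.

Are we seeing enough liver? Each volume is about 0.84 nanolitres, holding roughly 100–200 hepatocytes, so we sample over a thousand cells per mouse. Fat varies across a lobule, but nine random positions average over those zones, and the remaining sampling error is already inside the 25% scatter. Blind, random selection gives us no reason to expect a twofold group bias.

Does the signal follow fat? At 2851 cm⁻¹ we detect CH2 stretching, and packed lipid droplets are much brighter than their surroundings. The resonant signal rises roughly with the square of local concentration, which is the reason for the square root. Imperfect subtraction could shift the baseline, and taking the root after summing over resolved droplets could compress the fold changes. Both preserve the ordering when applied equally. Fatty tissue also scatters more light, but over 30 µm that should be modest and would tend to understate the highest group.

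Could uridine simply dilute the drug or deter eating? A 25 g mouse gets about 10 mg daily in roughly 3–4 g of food, or about 0.3%. That is unlikely to cut tamoxifen intake substantially, and food records would confirm it.

She may infer that uridine substantially limits tamoxifen-associated liver lipid accumulation in these mice over five days, with no evident effect alone. The score is halved, removing about two thirds of the excess, but remains above control. Exact changes in triglyceride mass would need a biochemical assay, and the mechanism remains open.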